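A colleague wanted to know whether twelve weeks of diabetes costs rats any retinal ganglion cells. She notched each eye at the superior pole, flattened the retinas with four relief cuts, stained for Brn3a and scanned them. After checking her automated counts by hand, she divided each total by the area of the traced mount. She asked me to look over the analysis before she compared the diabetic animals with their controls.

Her counting is sound, but her outlines may enclose different anatomy. Dissection removes a variable amount of the cell-poor edge, possibly more in diabetic eyes. Losing an area fraction f of density d changes the true mean D to (D − f × d) / (1 − f). Density rises, which could hide cell death. Totals fall, so they are no remedy.

I recommended measuring only the region that every retina retains:

1. At one scale, give each tissue pixel a distance from the optic disc and an angle from the notch.
2. Sort pixels into thin rings, order them by angle and drop the gaps made by relief cuts. Leave holes and folds as missing data.
3. Lay each ring out as a centered row, keeping its counts.
4. Align all masks from both groups at the disc and take their intersection.
5. Divide cells by area within it, giving one value per rat.

She should report this beside her original densities. A group difference that shrinks suggests unequal coverage. Her conclusion will not extend to the excluded periphery.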